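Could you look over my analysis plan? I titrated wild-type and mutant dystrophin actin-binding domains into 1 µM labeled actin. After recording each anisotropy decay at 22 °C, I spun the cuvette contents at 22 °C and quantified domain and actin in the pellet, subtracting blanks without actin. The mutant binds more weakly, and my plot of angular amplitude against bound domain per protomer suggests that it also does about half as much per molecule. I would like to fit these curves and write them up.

A hasty verdict would dismiss your twofold difference as an occupancy error, and would throw away a usable result. That error can arise when Kd and Bmax from concentrated actin are used to predict binding in a dilute spectroscopic sample, since one construct may fall short of its prediction while another does not. You pelleted the cuvette contents themselves, for both proteins at every point. Nothing was extrapolated, and you need no additional binding series.

Go ahead with the fit.

1. Keep your measured pellet ratios as the occupancy, v.
2. For each protein, fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 the amplitude of actin alone and θsat its saturated value.
3. Compare that curve with a straight line, and describe the effect as cooperative only if the improvement is clear.
4. Give θ0 − θsat and n with their uncertainties. The first measures maximal restriction, while the second estimates how many protomers one domain reaches.

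Their product is the effect per molecule at low occupancy, so the pair will show where your mutant's deficit lies.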